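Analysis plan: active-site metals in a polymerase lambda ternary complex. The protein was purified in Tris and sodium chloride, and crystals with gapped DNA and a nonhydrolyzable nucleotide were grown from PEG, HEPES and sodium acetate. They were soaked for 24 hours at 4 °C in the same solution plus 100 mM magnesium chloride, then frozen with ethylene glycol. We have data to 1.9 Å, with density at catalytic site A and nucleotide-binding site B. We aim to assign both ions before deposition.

A hasty model could label both peaks magnesium when site A actually holds sodium. Both ions have 10 electrons, so peak height will not separate them, and the assignment must rest mainly on coordination.

Crystals grown in concentrated calcium need an additional precaution. Calcium can remain the majority ion at site A after a day in magnesium, even once site B has exchanged, so such models should begin with a calcium/magnesium mixture. None of our solutions contained calcium. We will therefore make the usual assignment.

1. We will place magnesium at each site and refine the two independently under loose distance restraints.
2. We will accept magnesium where the coordination is roughly octahedral and the metal-oxygen distances are near 2.1 Å. Distances of about 2.3-2.5 Å, with scattering appropriate to 10 electrons, will favor sodium.
3. We will compare each metal's B-factor with those of its ligands. Weak density will prompt us to consider partial occupancy.
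4. We will inspect the final difference map and, provided there is no excess scattering, deposit these assignments.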